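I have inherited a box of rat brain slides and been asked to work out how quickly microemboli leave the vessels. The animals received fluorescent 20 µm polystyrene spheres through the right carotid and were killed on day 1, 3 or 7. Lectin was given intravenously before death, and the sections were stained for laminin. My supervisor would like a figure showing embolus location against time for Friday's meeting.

The natural first move is to classify every particle by location and compare the proportions across days. I should check that those days suit the material. They would be a poor choice for small fibrin clots, which can vanish from rat vessels and parenchyma within 24 hours. In that case I would need brains from the first few hours and a durable marker of delivery.

These animals received polystyrene, however. The rat cannot dissolve it, so lodged spheres will still be there on day 7, and a week is a suitable span for watching them cross the wall. The ordinary analysis is right.

I will score each sphere as inside the lumen, outside the lumen but within laminin, or beyond laminin. For each rat, I will divide the count in each class by the total scored, then plot those proportions by day with one point per animal. A brain with few or no spheres suggests a failed injection, so I will exclude it and record why. I can start imaging today.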